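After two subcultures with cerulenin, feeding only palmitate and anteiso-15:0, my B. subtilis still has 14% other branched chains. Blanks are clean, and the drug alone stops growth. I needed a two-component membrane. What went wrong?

Most likely, you harvested too early. Dilution predicts 0.25% carryover after two 1:20 transfers, but clearing native chains and adapting the cells can take much longer, possibly because some synthesis continues. Stopping growth doesn't require complete inhibition.

Plan on roughly five to eight 1:20 passages, each grown to an OD600 of 0.8 to 1.0. The number may vary with strain and medium, so run GC-MS at every passage and at harvest, continuing until native chains are below your tolerance. Keep a drug-only culture alongside each passage to confirm that the cerulenin is working.

If the level plateaus, look at which species remain. Iso chains point to new synthesis, since neither supplement can be elongated into them, whereas anteiso-17:0 alone suggests elongation of your anteiso-15:0. I'd then consider these causes in order:

1. The block is too weak or fades. Cerulenin varies by batch and loses activity in water, so add freshly made ethanol stock at each transfer. In defined medium with fresh supplements, compare your present dose with twice and four times as much (around 50 µg/mL is a reasonable reference), and harvest in early to mid exponential phase. This should reduce elongation too.

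2. The supplements are running low, giving endogenous chains a larger share. Use 8 µg/mL of each on 1% fatty-acid-free BSA, trying 10 to 20 µg/mL if needed, and replenish during longer cultures. Wild-type cells also degrade fatty acids, so use a fadN (yusL) deletion, switching now if you haven't already.

3. The anteiso-15:0 contains related chains. If your blanks didn't include the supplements, run a concentrated sample of each stock by GC-MS and replace any impure lot.

4. Resistant cells came through the passages. Test washed cells from the final culture with drug alone, and restart from a fresh colony if they grow.

If the extra peaks persist, feed deuterated anteiso-15:0 if you can get it: elongation products will carry the label, while newly made chains won't. Should the drug become toxic before the background disappears, combine a tolerated dose with CRISPRi knockdown of fabF.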